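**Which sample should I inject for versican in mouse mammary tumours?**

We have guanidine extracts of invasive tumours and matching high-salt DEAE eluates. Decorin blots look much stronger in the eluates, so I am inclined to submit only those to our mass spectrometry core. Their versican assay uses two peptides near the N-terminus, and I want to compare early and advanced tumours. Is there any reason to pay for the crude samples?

**Best answer**

Yes, those are the samples your assay needs. Decorin carries a glycosaminoglycan chain that holds it on DEAE until high salt. Your versican peptides lie in G1, which tumour proteases can release as the chain-free fragment versikine. That fragment washes off earlier, so where cleavage is extensive, expect less G1 signal from the eluate than from the crude extract.

A cleaner sample only helps if you retain a larger share of your target than of total protein. At equal peptide loading, eluate/crude is approximately G1 recovery divided by protein recovery. Hypothetical recoveries of 3% and 12% would leave a quarter of the signal.

Use the crude samples for total extractable G1. If chain-bearing versican also interests you, request G3 peptides alongside G1 in the eluates. Ask for separate domain values, since opposite shifts can disappear in a protein total.

I cannot predict the balance in your tumours, so run a few pairs from each stage first. Also blot a fresh fractionation, looking for versikine in the early fractions and large versican in the late ones.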